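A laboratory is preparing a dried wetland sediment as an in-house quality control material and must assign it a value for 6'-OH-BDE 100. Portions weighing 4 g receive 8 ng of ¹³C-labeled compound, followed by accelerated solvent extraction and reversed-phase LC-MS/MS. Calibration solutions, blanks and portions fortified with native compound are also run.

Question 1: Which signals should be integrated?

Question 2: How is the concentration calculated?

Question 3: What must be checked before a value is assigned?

Answer 1: Both native and labeled 6'-OH-BDE 100 transform into an unidentified OH-pentaBDE that appears slightly earlier in the same transitions. Parent and product must therefore both be integrated. Accelerated solvent extraction drives the conversion further than calibration solutions suggest. Ignoring the product reduces signal and apparent recovery by about the fraction converted and can hide a real detection.

Compare a fortified portion with a calibration solution to find the product in both channels and note its offset. Make the window wide enough for both peaks and for matrix shifts, and let the labeled pair define their positions in each injection. A native peak qualifies only if it coelutes with the corresponding label and gives the confirmation transition. Examine the product position even without a parent peak. Reject everything else, since other OH-pentaBDEs share these transitions.

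Answer 2: For each standard, blank and portion, add the native parent and product areas to obtain N, and add the labeled parent and product areas to obtain L. Calculate R = N/L. Fit the standards to R = a × (native/labeled concentration ratio) + b. The concentration is [(R − b)/a] × 8 ng/4 g, or 2(R − b)/a ng/g. A parent-only ratio would work only if native and label converted equally and left enough parent to measure.

Answer 3: The fraction converted is not established, so estimate it from product area over total area in each channel. Disagreement between channels points to unequal conversion, standard impurity or a coeluting isomer. State that similar response of parent and product is assumed, and flag any detection supported by product alone.

Finally, calculate absolute label recovery and label-corrected native spike recovery from the summed areas. Well over half the label may be lost from sediment, and even corrected concentrations may be little more than half the true value. Both recoveries should accompany the assigned value.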